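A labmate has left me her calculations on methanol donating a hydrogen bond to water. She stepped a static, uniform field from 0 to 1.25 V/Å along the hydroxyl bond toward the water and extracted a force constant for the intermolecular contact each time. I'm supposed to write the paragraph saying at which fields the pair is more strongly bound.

Her force constants tell me about curvature at the bottom of the well, whereas my paragraph is about its depth. I can't use them until I've checked them against energies.

What I mainly lack is methanol alone and water alone, each optimized with its dipole aligned in every field she used. Otherwise I'd mistake their individual stabilization for hydrogen bonding. After confirming that her conformer and axes stayed consistent, I'll take basis-extrapolated CCSD(T) energies and form D(F) = E_methanol(F) + E_water(F) − E_dimer(F). That is the strength I'll quote, noting that it includes deforming and reorienting both partners.

My supporting evidence will be the donor hydroxyl stretch, as ν(F) − ν(0), shown with free methanol's shift. Past roughly 0.5 V/Å, more red shift should broadly accompany larger D. Around that field it could point to strengthening even as D dips, so I'll claim only what D shows. I don't know that this mixed pair shares the onset of simpler dimers, and plotting shift against D will let me check.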